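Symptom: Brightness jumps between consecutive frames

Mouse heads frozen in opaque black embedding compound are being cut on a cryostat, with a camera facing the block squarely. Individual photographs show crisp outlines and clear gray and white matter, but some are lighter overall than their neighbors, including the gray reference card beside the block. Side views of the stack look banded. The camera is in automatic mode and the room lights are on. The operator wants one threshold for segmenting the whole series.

Locking the exposure and shutting out room light is the usual first remedy, and it is the right one here. The card changes along with the tissue, which points to the camera or the illumination.

A different remedy applies to translucent paraffin, where underlying tissue shows through and smears the stack in depth. That calls for an oblique, polarized view with the source just off Brewster's angle. This compound is opaque and the outlines are crisp, so leave the camera facing the block.

1. Set shutter speed, aperture, gain and white balance manually, avoiding clipped highlights.
2. Shade the chamber and use a flicker-free lamp that has warmed up.
3. Take repeated pictures without cutting, and confirm that the card's value holds steady.
4. Rescue existing frames by converting them to linear intensity and multiplying each by the target card value divided by its measured card value.
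5. Rebuild the side views. Once the bands have gone, choose the threshold and verify it near the beginning, middle and end of the series.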